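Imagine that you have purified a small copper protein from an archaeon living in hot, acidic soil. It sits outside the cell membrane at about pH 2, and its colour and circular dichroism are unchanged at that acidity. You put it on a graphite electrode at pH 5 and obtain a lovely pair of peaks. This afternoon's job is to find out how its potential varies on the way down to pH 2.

Those peaks come from molecules touching the graphite, whereas your spectra come from molecules surrounded by water. Acid changes a protein's charge, and contact with a surface may then distort a fold that would otherwise hold. The protein can stay attached yet fall silent, and restoring the pH may never revive it. That explanation rests on little direct evidence, and some proteins escape the problem altogether. You have to test yours, whatever its habitat.

So resist walking your only film down to 2. Get what you most need at 5. Then make a film for 4.5, another for 4, and so on, and bring each one home to 5. Subtract the baselines and divide the area on return by the area at departure. Give a companion film the same number of changes without altering its pH, because handling loses signal too.

When your test film comes back clearly worse than its companion, you have passed the limit. Throw that film away, and read no potential from a collapsed wave. If you switch to coated gold, find the limit again.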